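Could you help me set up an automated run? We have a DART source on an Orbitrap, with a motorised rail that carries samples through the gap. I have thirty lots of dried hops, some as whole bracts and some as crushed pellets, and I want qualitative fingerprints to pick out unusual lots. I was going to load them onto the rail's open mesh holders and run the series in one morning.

Hot DART gas moves loose solids as well as vapour, whichever analyser sits behind the inlet. Crushed pellets can blow off open mesh, and whole bracts can scorch and crumble too. In an automated series, debris from one lot could enter many later fingerprints. Put both forms inside porous paper, which keeps the plant material together while desorbed compounds escape.

1. Put on gloves and make one cone per sample by folding a 7 cm disc of qualitative cellulose filter paper (80 g/m²) in half and in half again.
2. Tap 10 mg of bract or 20 mg of powder down into the tip. Close the cone by clamping, with no glue or staples.
3. Leave 3 cm between source outlet and inlet. Mount the cones against a height stop, keeping the holders out of the gas.
4. Program the rail to pause for 30 seconds with each loaded tip on the central axis.
5. Select positive ions and 3 L/min helium. Begin at 350 °C with a 50 V grid for bracts, and 200 °C with 350 V for powder. Compare lots only within the same form and settings.
6. Run a typical lot of each form three times, refining height and temperature until your weakest marker consistently has a signal-to-noise ratio above 3. Stay within 400 °C and one minute.
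7. Include empty cones at each setting and after intense samples. Peaks near m/z 114.091, 149.023 and 279.159 are common room background.
8. After intense samples, also check the interface for specks and the paper for scorching.

Expect some loss of minor ions, and use extraction with LC-MS/MS if you need amounts. Experience with the cones rests on one instrument, with cleanliness judged mostly by eye, so watch a short sequence and examine its blanks before trusting your rail mounting with the full set.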